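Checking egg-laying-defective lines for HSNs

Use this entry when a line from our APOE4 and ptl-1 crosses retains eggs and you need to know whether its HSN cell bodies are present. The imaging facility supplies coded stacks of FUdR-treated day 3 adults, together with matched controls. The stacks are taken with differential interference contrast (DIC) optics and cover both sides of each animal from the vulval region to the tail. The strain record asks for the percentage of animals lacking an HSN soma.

Cell counts can go wrong when presence is judged by fluorescence. APOE4 and ptl-1 deletion both reduce the GFP signal, so a faint neuron may be recorded as lost. These stacks use DIC, which does not depend on reporter expression, and a routine count is appropriate.

1. Review reference images of normal animals first, because you must distinguish the HSN from neighboring cells by position and appearance.
2. Leave the files coded while counting, so expectations cannot settle doubtful calls.
3. Search both sides, beginning just behind the vulva and continuing toward the tail, because a displaced cell is still present.
4. Record zero, one or two somas per animal. Mark unclear stacks as unscorable, since a poor view is no evidence of absence.
5. Divide animals missing at least one soma by scorable animals and multiply by 100. Compare the counts with controls using Fisher's exact test, which handles rare losses.
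6. Enter the percentage as it stands, with no correction for dimming. Label it as soma absence, since a cell that is present may still work poorly.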